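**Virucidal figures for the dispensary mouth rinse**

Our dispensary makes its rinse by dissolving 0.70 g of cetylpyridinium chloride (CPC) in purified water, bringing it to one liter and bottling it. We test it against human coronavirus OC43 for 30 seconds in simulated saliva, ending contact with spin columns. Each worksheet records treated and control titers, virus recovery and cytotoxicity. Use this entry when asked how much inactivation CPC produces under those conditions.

1. Confirm what went into the bottle. A finished rinse can seriously understate CPC when it includes an inhibitor such as benzoate, and then CPC must be tested separately and with each suspect restored. This recipe is simply 0.07% CPC in water. A separate CPC arm would duplicate it, so proceed with the worksheet.

2. Review recovery and cytotoxicity. Virus lost on the column and damage to the indicator cells both narrow the range you can measure.

3. Take log10(control titer / treated titer) for each replicate, then give the mean and spread. Use controls that received the same saliva and column treatment, so that handling losses are not counted as killing.

4. Where no virus was detected, express the reduction as "at least" the value set by the detection limit, because the assay cannot resolve anything greater.

5. Attribute the result directly to CPC, stating its concentration after mixing, the virus, pH, soil load and contact time. These conditions define the finding, which is an in vitro measure and does not establish duration of action in the mouth.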